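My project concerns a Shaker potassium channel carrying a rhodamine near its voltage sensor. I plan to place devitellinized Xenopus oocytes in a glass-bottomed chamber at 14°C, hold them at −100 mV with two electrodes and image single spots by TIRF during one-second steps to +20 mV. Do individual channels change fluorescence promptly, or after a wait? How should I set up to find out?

Put the oocytes on polyethylenimine (PEI). With untreated glass, the voltage across the bottom membrane lags your command, so even a prompt channel would appear to wait. PEI shortens that lag considerably without sacrificing TIRF spots.

Make saline with 96 mM NaCl, 2 mM KCl, 1 mM MgCl₂, 1.8 mM CaCl₂ and 20 mM HEPES; pH 7.4 is reasonable. Dissolve PEI of about 750 kDa in it at approximately 8.6 mg/mL. Cover well-cleaned, nitrogen-dried glass with this for half an hour, rinse repeatedly and leave it under saline. Lower each hypertonically shrunk, peeled oocyte onto that surface.

Your temperature and one-second steps are suitable. Check that averaging the spots recovers the macroscopic fluorescence response.

Short waits need more care, since Shaker's sensors move quickly and you cannot count on submillisecond clamping. Record underside step responses with the fast voltage dye di-8-ANEPPS, with and without the coating. Attribute a wait to the channel only when it is several times longer than charging on PEI, and measure anything quicker separately by cut-open voltage clamp.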